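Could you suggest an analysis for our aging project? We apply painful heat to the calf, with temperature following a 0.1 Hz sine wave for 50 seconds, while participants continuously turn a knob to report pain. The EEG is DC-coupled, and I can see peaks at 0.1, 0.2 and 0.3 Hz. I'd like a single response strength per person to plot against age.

Most people would begin by adding the three peaks together. However, rating can inflate the upper two while scarcely changing the first, so an age trend in the sum could reflect knob use. Base your measure on 0.1 Hz alone.

1. Add runs with identical heat and no rating. The evidence is still narrow, so check for task effects at all three frequencies. Use a harmonic only if these runs retain it, and take its value from them. Until then, your fundamental is provisional.
2. Keep any high-pass at or below 0.02 Hz, and strip recurring transients from all runs, since they can masquerade as a slow wave. From each trial, subtract its 0.5-second moving mean. Then add back that moving mean after a 2-second median filter and Gaussian smoothing (1-second full width at half maximum).
3. At average-referenced Cz and its neighbors, average log power over trials and compute L(0.10) − [L(0.08) + L(0.12)]/2.
4. Plot against age only if group scores exceed zero and intertrial phase coherence exceeds a random-phase null. Otherwise, report that there was no reliable response.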